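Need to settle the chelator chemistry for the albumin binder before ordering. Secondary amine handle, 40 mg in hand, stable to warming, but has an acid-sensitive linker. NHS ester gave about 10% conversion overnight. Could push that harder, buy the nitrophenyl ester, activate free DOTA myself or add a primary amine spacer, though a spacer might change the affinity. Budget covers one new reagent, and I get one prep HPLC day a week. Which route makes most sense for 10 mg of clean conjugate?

I'd buy the mono-nitrophenyl ester of unprotected DOTA. It generally survives long, warm reactions better than the NHS ester, needs no acid deprotection and leaves your binder's design unchanged.

1. Try 1 to 2 mg of amine at about 50 mM in dry, fresh DMF or DMSO, with 1.5 to 2 equivalents of ester and 8 to 10 of DIPEA.
2. Check by LC-MS after a night at room temperature. If it's slow, warm to 40 to 50 °C for another day or two. Once the amine has gone, any peaks 121, 242 or 363 Da above the product are conjugate carrying extra nitrophenyl groups. If you see them, heat the mixture at 70 °C for about 3 hours to convert them to product, checking that your linker survives.
3. Scale to 15 to 20 mg, keeping the rest in reserve, and start three days before your HPLC slot.
4. Precipitate with cold ether, then purify on C18 with ammonium acetate and acetonitrile, since TFA could cleave your linker as the fractions concentrate. Use metal-free water and freeze-dry promptly.

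Before ordering, give the NHS ester one 1 mg trial under the same dry conditions. It's usually sold as an acidic salt, so too little base could explain your 10%. If conversion exceeds about half, just scale that up.

Activating free DOTA is the fallback if you already have it, but needs a large excess to limit bis-amide and makes purification harder. I'd add a spacer only if direct coupling fails, since you'd have to recheck affinity. Avoid tris-tert-butyl DOTA, which needs strong acid to deprotect.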